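Is time spent waiting ever really neutral? In enzyme assays, leaving the drug lomitapide with crude membranes before adding substrates can erase its inhibition. Other enzymes possibly consume it during the pause, and its potency is underestimated.

In veterinary work, cattle blood refrigerated until evening yields neutrophils that respond poorly, because these white cells begin programmed death despite the cold. The mechanisms differ, but both preparations leave their original state while nobody is handling them.

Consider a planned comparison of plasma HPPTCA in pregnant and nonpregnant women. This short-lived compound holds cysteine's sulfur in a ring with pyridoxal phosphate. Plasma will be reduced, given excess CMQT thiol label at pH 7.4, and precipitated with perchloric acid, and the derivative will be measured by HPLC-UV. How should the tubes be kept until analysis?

These tubes also hold ingredients that can react during a pause. Unlabelled HPPTCA, like the drug and the healthy cells, is the form that disappears. This time, however, we measure what replaces it. Leftover CMQT labels HPPTCA slowly after acidification, probably through ring opening. Chilling and hurrying would sacrifice much of the signal and could conceal a difference between groups.

The timing is particular to this reaction: about five hours of growth at room temperature, followed by at least 48 hours of stability, with little change in cysteine. Keep acidified samples and calibrators on the bench for five hours, omit any neutralization or reagent removal, and then centrifuge them for injection.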